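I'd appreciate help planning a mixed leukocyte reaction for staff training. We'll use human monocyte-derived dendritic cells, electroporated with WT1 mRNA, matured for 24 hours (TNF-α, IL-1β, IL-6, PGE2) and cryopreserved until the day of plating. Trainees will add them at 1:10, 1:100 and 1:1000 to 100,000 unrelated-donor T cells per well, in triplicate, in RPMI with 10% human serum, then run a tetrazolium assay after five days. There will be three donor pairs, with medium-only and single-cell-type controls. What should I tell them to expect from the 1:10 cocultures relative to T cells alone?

The response here comes from HLA mismatch. Roughly 1–10% of a donor's T cells recognise an unrelated person's cells, so each well starts with a thousand or more potential responders. At 1:10 they meet 10,000 mature dendritic cells rich in HLA, CD80 and CD86, and five days allows several rounds of division. WT1-specific cells are too rare to contribute noticeably.

Could freezing cells that have already been electroporated leave them too weak to stimulate? It would have to disable nearly all of them. These cells have had a day to recover before freezing, and mature dendritic cells normally keep their costimulatory molecules and function after thawing. Even losing half would leave a ratio of 1:20, which is still a strong stimulus.

Tetrazolium reduction reflects both cell number and metabolic activity, and both rise as T cells become dividing blasts. Resting T cells give a low signal, and the dendritic cells, which do not divide, add a small amount that their own control will show.

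Tell the trainees to expect clusters of blasts and clearly higher absorbance in the 1:10 cocultures than in T cells alone, roughly two- to severalfold after subtracting the medium blank. The size will vary between donor pairs, but in all three the 1:10 wells should exceed the two single-cell-type controls combined and give the strongest response, with less at 1:100 and the least at 1:1000.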